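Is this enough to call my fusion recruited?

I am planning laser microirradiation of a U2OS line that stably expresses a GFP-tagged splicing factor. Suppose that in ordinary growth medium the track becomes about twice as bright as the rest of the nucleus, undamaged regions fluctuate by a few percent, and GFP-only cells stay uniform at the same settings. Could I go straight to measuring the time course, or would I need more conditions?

Go straight ahead. Extra conditions matter when a stable line gives little or no stripe. That happens with SNRPA1-GFP in U2OS, where it takes transcription inhibition, splicing inhibition or higher, transient expression to expose recruitment. Your fusion would already be responding clearly in ordinary medium, so untreated cells are enough.

Subtract the background, divide the track intensity by its value before damage, and divide that by the equivalent ratio for the whole nucleus. Plot this against time. With a rise that far above one and beyond the noise, report the fusion as recruited.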